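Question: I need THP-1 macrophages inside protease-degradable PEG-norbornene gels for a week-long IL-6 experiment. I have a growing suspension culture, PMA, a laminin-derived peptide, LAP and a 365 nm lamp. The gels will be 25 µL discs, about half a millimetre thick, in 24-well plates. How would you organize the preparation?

Best answer: People usually fear starving the centre of the gel, but half a millimetre is a short path for oxygen and nutrients.

Think instead about the fact that your cells must both mature and endure a chemical reaction, in an order you get to choose. Maturation can alter what a cell tolerates, so a recipe called cytocompatible may be so at only one stage. With THP-1, monocytes come through photopolymerization well, whereas macrophages lifted from plastic can fare badly, with radicals the suspected cause. Maturing them first could leave you little IL-6 to measure. Not every lab finds this, so verify survival in your own gels.

Put the cells in while they are still monocytes, at 5 million/mL with 2 mM LAP, and cure for two minutes at 10 mW/cm². Then differentiate them in place with 200 nM PMA for 72 hours, keeping a few gels untreated. Wash at least twice before stimulating in PMA-free medium. Take live/dead stacks on days 1, 3 and 7, and check that CD11b and CD68 have risen above the untreated controls.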